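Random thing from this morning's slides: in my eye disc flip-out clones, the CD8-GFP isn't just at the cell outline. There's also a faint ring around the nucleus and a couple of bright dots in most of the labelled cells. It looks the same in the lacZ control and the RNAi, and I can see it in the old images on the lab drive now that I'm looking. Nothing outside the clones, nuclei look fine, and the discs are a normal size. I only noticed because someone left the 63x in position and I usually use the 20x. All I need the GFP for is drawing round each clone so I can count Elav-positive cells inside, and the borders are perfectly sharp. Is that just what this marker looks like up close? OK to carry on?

Yes, that's normal for CD8-GFP, so carry on. It's a transmembrane protein made in the endoplasmic reticulum, which is continuous with the nuclear envelope, hence the faint ring. The dots are most likely Golgi or endosomes and lysosomes containing the marker, and the 63x simply resolves them better. Neither affects drawing round your clones or counting the Elav-positive cells inside.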